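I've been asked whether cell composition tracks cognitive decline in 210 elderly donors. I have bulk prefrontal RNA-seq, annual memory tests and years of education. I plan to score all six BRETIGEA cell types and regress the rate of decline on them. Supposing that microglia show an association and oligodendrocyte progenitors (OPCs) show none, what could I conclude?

Each predictor condenses many genes that are assumed to rise and fall together. The arithmetic delivers a number even when they don't, and a null result for that number says little about the thing it is named after. So do my markers agree?

For microglia and four other types in aged cortex, they do, with median pairwise correlations of about 0.4–0.8. BRETIGEA's OPC markers manage about 0.1, for unknown reasons, and the estimate shifts with the genes chosen. I could report a relative microglial association, but writing that progenitors are unrelated to decline might dismiss cells that I never really measured.

I'll therefore plan on neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. Before looking at memory, I'll calculate the median pairwise Pearson correlation among each type's top 100 markers. Then I'll estimate composition 100 times, randomly drawing 50 of each type's top 500 markers (25 of 250 for OPCs), and correlate the runs. If OPCs prove incoherent and unstable, as I expect, they stay out of the model, and I'll report that this panel couldn't assess them.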